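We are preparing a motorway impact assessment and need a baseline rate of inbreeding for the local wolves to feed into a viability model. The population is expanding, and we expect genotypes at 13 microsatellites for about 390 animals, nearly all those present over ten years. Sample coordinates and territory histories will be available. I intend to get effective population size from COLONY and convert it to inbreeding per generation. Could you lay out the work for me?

Your rate will depend heavily on how you remove relatives before running COLONY. Some removal is needed, because oversampled families bias effective size (Ne) downward. But in densely sampled, expanding wolves, extending removal from 10 to 25 km cuts the estimate by roughly 40%. Since the inbreeding rate varies inversely with Ne, that would inflate your baseline by about two thirds.

1. Divide the genotypes into two five-year cohorts, with one record per animal in each.

2. Simulate families from your allele frequencies and choose a relatedness cutoff that identifies first-degree kin. Start at 0.45.

3. Within each cohort, list pairs above the cutoff that were sampled within about one home range, starting at 10 to 15 km. Remove one member at a time until no such pairs remain. Leave more distant relatives in, however tempting a thorough cleanup seems.

4. Run COLONY with full likelihood and monogamy. After local removal, the estimate comes close to the demographic Ne at the end of each period.

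5. Calculate that benchmark from your territory histories as Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults, and k and V are the mean and variance of the lifetime number of offspring that establish territories. The pack count is too crude a substitute.

6. Expect the two values to be close. If they are not, prune at both 10 and 25 km, randomly thin the 10 km dataset to the size of the 25 km one several times, and re-estimate. A similar drop from random thinning points to sample size, so retain more animals or add markers. A smaller drop means that the choice of animals matters, so keep removal local.

7. Take the locally pruned estimate for the later cohort, calculate ΔF = 1/(2Ne), and enter that as your baseline rate of inbreeding per generation.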